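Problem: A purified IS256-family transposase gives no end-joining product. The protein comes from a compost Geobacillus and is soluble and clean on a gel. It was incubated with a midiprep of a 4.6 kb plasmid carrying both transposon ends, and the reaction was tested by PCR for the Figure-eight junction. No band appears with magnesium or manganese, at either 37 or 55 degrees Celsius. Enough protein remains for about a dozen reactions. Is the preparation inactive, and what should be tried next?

Suspect the donor before the protein. Midiprep plasmid is mostly supercoiled, which helps some transposases pair their ends but can leave others with no detectable junctions. ISCth4, from the same family, favors linear donor for end joining even though it favors supercoiled target for integration. Spend your remaining protein on topology before trying more metals or heat.

1. Cut the donor once in the backbone, keeping both ends and their flanks intact, and purify it. Do this before adding transposase, because a later cut cannot recover junctions that never formed.
2. Make this linear DNA the main substrate, and run an equal amount of supercoiled donor beside it.
3. Add two controls: linear donor with only one end, and complete donor with inactive transposase or no protein.
4. Keep the protein below 1 micromolar at first, since a few micromolar may aggregate. Withdraw samples at several times.
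5. Stop the reactions, then cut the supercoiled sample so that template shape does not bias amplification.
6. Amplify with primers facing outward through the ends. Joining is usually too inefficient to rely on direct detection. Expect the sum of the two primer-to-end distances plus a spacer of roughly 6–8 base pairs, although your enzyme's spacer may differ.
7. Clone the band and sequence a few dozen colonies, as true junctions may be a minority. Match each spacer to the donor flanks. The end whose flank supplied it was attacked, and this can be either end.

If the linear reaction is also blank, test whether the protein integrates precleaved end oligonucleotides into supercoiled target. Include the full subterminal binding site, since ends below about 25 base pairs may work poorly.

Evidence for the linear preference is limited to endpoint PCR with one enzyme and donor. To measure it for yours, compare linear, relaxed circular and supercoiled donors by quantitative PCR.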